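A tool declared specific after a short survey may act on things that nobody surveyed. Two examples from my reading make the point.

The mouse line Aldh1l1-CreERT2 is used to delete genes in astrocytes, support cells of the brain. Its marker also occurs in the Schwann cells of tongue nerves, so the targeted protein can fall there too, and the consequences may be blamed on the wrong cells.

Another line, γGT-Cre, is meant for kidney. It can delete genes in the spine even when a limb bone tests clean. That possibly causes the vertebral deformities which, by shortening the animal, could pass for an effect of the kidney.

In both, the advertised target collects credit for whatever else was reached.

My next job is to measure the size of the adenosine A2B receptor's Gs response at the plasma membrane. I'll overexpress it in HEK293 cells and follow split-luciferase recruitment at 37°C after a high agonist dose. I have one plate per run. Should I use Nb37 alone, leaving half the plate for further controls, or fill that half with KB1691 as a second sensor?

The sensor is my driver line, Gs its advertised target, and Gq/11 the overlooked tissue. A2B activates both families at this membrane, so the total would overstate Gs. Mouse geneticists can turn to an independent driver, but here the comparison breaks down, because my second sensor shares the first one's weakness. Their agreement would only make me confidently wrong.

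I'll use Nb37 alone. Both it and KB1691 respond to Gq/11 activation, so the spare wells are better spent blocking that pathway. Half the cells will get 1 µM YM-254890 and half 0.1% DMSO for 30 minutes at 37°C, with no washout before or during reading. After baseline normalisation and vehicle subtraction within each half, the inhibitor-resistant response is the number I'll report as Gs.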